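An immunologist trained on mice would assume that pulling CD4-positive cells out of a spleen leaves the B cells behind. In rats, though, most of one large B-cell subset carries CD4, so we'd expect many to be thrown away. Selection acts on the marker, whoever happens to be wearing it.

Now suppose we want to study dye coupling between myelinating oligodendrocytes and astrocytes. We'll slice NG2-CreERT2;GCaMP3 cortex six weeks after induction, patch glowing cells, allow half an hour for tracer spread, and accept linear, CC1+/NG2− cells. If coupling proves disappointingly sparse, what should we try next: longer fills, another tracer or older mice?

All three options trust our entry criteria to define a single cell type. If a second type meets them, its behaviour gets blamed on the first. Our criteria are the CD4 here, and premyelinating oligodendrocytes are the B cells. We might declare myelinating cells poorly coupled without having filled one.

Unlike the immunologist, we probably need more than a better antibody, because GCaMP3 happens to fade with maturation. Even at three months, the linear cells you can see are most likely differentiating. So first stain biocytin-filled cells for myelin basic protein. If they lack positive sheaths while nearby myelin stains at the same depth, change to a reporter proven bright in mature cells.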